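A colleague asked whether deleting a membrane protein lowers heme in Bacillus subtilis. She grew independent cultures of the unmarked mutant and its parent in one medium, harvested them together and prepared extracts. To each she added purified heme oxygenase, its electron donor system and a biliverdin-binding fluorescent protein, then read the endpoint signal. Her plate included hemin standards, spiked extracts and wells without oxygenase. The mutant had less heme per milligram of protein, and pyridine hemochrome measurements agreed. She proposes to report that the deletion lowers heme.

Her interpretation is sound. An oxygenase-based sensor calls for extra care when living cells carry it. In that design, even uninduced cells may make enough enzyme to disturb heme differently in the two genotypes. A chemically confirmed deficit can then turn into an excess in strains without the construct, so those strains must be measured before the deletion is held responsible.

Here, the sensor proteins were added to extracts after harvest. Neither strain contained them while growing, so neither could have adjusted its heme balance in response. Consumption of heme in the well is simply how the assay produces a signal. Her cultures already provide the sensor-free comparison, and there is no reason to add empty-vector strains or a blot for leakage.

She can finish the analysis in the ordinary way.

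1. Subtract the reading without oxygenase from each sample to remove background, including any biliverdin already present.
2. Convert the corrected signals to heme using the hemin standards, making sure that the samples fall within the calibrated range.
3. Use the spiked wells to confirm similar recovery from the two kinds of extract.
4. Divide heme by total protein, and average technical replicates so that each culture contributes one value.
5. Take logs and subtract the parental mean from the mutant mean. Calculate a confidence interval from the variation among cultures, then back-transform to obtain the mutant-to-parent ratio and its interval.
6. Treat the hemochrome values in the same way and present the two estimates together.

The chemical agreement counts as support for the deletion's effect here, because both assays examined cells that grew without a sensor. Provided that the interval lies below one, she should report, as proposed, that the deletion lowers heme in this medium at this stage of growth.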